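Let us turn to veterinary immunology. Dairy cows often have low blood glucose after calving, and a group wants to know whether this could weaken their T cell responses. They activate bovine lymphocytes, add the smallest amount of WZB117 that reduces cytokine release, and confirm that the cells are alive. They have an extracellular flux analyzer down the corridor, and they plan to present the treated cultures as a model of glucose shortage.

A quick write-up could blame glucose shortage for something caused by impaired respiration. In activated human CD4+ cells, this compound can lower oxygen use from 1 µM, although glycolysis is fully blocked only around 100 µM. The evidence is limited and mixed, and you must establish the bovine numbers yourself.

So measure both pathways across that whole range. Take a baseline in medium containing glutamine but lacking glucose, inject drug or vehicle, and watch for 25 minutes. If oxygen use falls now, can blocked glucose import explain it? No, because you have supplied none. Next, add glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to verify that the acidification is glycolytic.

Plot two quantities against dose, each relative to vehicle: the fraction of baseline respiration remaining just before glucose, and the acidification jump after it. You want a dose where the jump nearly vanishes while respiration and survival hold across animals, also under your culture conditions. There may be none. Then model the shortage by withdrawing glucose and adding it back.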